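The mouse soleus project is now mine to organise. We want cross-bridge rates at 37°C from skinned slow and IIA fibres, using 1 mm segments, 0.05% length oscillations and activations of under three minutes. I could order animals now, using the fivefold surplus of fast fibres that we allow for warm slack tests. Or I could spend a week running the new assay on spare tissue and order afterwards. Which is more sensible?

The first option carries an attrition estimate from one kind of test into another. That only works if whatever causes the attrition comes along too. When two procedures share a temperature but differ greatly in mechanical stress, their losses may have little in common.

A slack test abruptly releases a fibre and later restretches it, whereas this assay moves it by half a micrometre. Since movement and attachment probably govern much of the damage in warm fibres, I suspect that the surplus would cost mice for nothing.

Human IIA fibres, for all their delicate reputation, survive three minutes of maximal activation at 37°C about as well as slow ones, with exclusions of 3–5%. The conditions are glutaraldehyde-fixed ends, a preliminary activation at 15°C and oscillations as small as ours. I can't simply borrow that figure for mice either, so I'll take the week. I'll reproduce all three conditions, count poor fits and tension losses above 10% by type, and order for our target divided by the fraction that passes.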